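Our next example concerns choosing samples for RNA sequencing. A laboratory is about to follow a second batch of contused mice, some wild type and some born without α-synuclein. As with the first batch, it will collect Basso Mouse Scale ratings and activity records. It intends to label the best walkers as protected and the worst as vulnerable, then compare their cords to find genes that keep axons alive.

Before assigning labels, rate both genotypes just before and 15 minutes after intraperitoneal SKF-81297, a D1/D5 agonist, at 1 mg/kg on days 7 and 14. Normally active knockouts can sit about two points lower despite better axon preservation, so your labels could be backwards. If knockouts alone improve temporarily, without moving more, suspect weak drive to living circuits. This interpretation has limited support, so check it against vehicle injections. Then define protection by axon counts, or your survival genes may merely track the missing protein.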